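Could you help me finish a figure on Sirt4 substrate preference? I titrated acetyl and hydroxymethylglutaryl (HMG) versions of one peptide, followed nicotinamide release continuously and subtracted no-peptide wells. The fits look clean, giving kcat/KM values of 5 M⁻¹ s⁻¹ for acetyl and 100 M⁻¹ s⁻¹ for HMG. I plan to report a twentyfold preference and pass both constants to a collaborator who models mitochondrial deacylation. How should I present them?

Hold off on sending them, because the preference may be closer to eightfold. Your constants describe NAD⁺ turnover. That tracks deacetylation about one for one, but the HMG substrate also sets off hydrolysis that leaves its lysine modified. Expect its constant to be about 2.5 times too large. Clean fits won't expose this, and wells without peptide never experience it.

Here is my plan.

1. Rerun both substrates, recording nicotinamide and quenching beginning and end samples 1:1 with 0.5% trifluoroacetic acid.
2. Determine modified and unmodified peptide by reverse-phase HPLC with standards.
3. For each substrate, divide product formed by background-subtracted nicotinamide to get f. Acetyl should come out near 1. If it doesn't, examine calibration and recovery first.
4. Check that f holds across your times and peptide concentrations, then multiply each kcat and kcat/KM by its own f.

For the draft, f ≈ 0.4 puts HMG at about 40 M⁻¹ s⁻¹. Support for that factor is slim, so give your collaborator constants based on your own measurement.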